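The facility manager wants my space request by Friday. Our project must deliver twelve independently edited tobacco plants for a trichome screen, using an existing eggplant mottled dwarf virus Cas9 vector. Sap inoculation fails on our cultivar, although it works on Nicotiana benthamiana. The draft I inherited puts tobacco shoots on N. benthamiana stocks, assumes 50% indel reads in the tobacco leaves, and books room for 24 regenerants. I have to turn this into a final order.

Two assumptions need changing before I order anything. First, the plants are stacked the wrong way. A growing tobacco shoot ought to draw virus through the phloem, yet tobacco edits roughly three times better as the rootstock. I will graft N. benthamiana on top, let it heal for seven days, inoculate the scion, and harvest symptomatic tobacco side shoots about five weeks later, all under insect-proof containment. Support for this orientation is limited, so I will sequence those leaves before trusting the 50% figure.

Second, leaf editing is not plant yield. Regeneration seems to favor uninfected cells, so I should expect about half as much editing among the plants. My estimate is plants needed divided by half the leaf frequency, or 12 / 0.25 = 48 regenerants. The draft's 24 would give only about six edited plants even if the leaves reached 50%.

Since 48 is an average, I will request room for 70. If the screen needs every gene copy disrupted, I must recalculate at roughly one in seven.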